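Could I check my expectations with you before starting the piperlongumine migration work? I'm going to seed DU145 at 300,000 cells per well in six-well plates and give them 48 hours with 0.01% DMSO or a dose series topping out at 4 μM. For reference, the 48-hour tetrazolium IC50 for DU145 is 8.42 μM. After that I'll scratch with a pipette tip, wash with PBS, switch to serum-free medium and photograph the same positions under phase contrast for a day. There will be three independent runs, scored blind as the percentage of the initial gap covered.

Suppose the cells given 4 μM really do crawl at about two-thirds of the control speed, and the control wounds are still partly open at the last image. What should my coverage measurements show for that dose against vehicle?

Let's follow the cells through each step. DMSO at 0.01% is negligible, but piperlongumine also stresses cells and slows growth. Could death or senescence masquerade as slow crawling? We're at about half the tetrazolium IC50, so some reduction in cell number is plausible. However, we wash away free drug and dead cells before imaging, and serum-free medium limits division in both arms. To dominate the result, cell loss would have to leave a patchy sheet or continue visibly overnight. Phase contrast would reveal either, and a modest density difference is likelier.

Next come the tip, PBS and serum withdrawal, which could lift stressed cells and widen the wound. Since we divide by the initial gap, a wound 50% wider would alone give two-thirds the coverage. DU145 adhere well, so a bias that large is unlikely, and our first images will show the widths.

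With control wounds still open, there is no ceiling to compress the difference. For confluent sheets and similar starting gaps, we should see about two-thirds of vehicle coverage at 4 μM: roughly 40% against 60%, for example. Reduced growth might lower that slightly. We would describe it as slower migration after piperlongumine pretreatment.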